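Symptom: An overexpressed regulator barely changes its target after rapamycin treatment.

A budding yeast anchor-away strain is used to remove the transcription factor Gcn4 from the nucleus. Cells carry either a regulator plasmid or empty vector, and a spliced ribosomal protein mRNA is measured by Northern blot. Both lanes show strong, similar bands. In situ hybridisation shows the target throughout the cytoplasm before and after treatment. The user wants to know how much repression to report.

The usual calculation is 1 − S(regulator)/S(empty vector), with S the spliced signal normalised to SCR1, and its flaw appears when export is blocked. The nuclear exosome can then deplete the control and hide repression, which calls for deleting RRP6 and harvesting while signal remains ample. Here the anchored protein is a transcription factor, and the target is cytoplasmic and abundant. Keep the strain, use the calculation, and report little or no repression under these conditions. Labs' findings on such masking are mixed, so check your own control's strength in each repeat, using unsaturated exposures.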